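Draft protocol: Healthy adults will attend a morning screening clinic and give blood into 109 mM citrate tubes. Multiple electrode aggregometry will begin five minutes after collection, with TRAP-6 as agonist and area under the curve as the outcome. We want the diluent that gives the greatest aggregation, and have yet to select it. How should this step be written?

Comments: The draft fixes a processing time but leaves the reagent open, and the two choices may interact. Candidates with different working ranges change rank as a shared condition shifts. Enzymes that break down plant cell walls, for example, can look potent or nearly inert according to the buffer's acidity.

Here the candidates are diluents and the condition is the blood's age. Copying the favourite for rested blood would probably cost you signal.

Saline with 3 mM CaCl₂ is better from 30 to 120 minutes, but at five its TRAP response is reduced by roughly 30%. Plain saline is unimpaired then and appears superior. This is unexplained and needs local confirmation.

1. Specify plain 154 mM NaCl, and record each delay.
2. Incubate 300 µL of warm diluent with 300 µL of blood for three minutes at 37°C.
3. Add 20 µL of 1 mM TRAP-6 and record for six minutes.
4. In several pilot donors, compare both diluents in parallel at five and 30 minutes.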